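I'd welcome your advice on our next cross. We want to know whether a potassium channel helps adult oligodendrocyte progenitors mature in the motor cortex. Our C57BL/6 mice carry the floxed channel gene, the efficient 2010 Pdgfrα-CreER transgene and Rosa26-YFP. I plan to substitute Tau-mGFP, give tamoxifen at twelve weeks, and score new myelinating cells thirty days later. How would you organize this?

Change the driver along with the reporter, and trace with the less efficient Pdgfrα-CreERT2 transgenic from 2008. Despite its reported specificity with YFP, your present driver gives such widespread GFP with Tau-mGFP that you cannot score cells. Nobody knows why.

Pilot the new cross first, checking for distinct lineage cells and almost blank vehicle-treated littermates. It will remove the channel from only some progenitors, so a real effect could look negative. Keep your efficient line, without Tau-mGFP, and confirm the result by comparing densities of EdU-positive, CC1-positive cells.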